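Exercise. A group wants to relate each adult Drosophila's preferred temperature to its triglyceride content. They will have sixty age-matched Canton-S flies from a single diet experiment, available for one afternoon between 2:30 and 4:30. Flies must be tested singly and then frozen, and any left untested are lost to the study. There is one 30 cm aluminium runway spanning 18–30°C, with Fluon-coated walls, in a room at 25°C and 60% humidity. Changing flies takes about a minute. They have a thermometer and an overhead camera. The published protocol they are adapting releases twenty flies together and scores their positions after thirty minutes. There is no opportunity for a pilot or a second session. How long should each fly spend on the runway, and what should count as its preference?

The session lasts 120 minutes, and each change costs one. Testing all sixty flies leaves one minute apiece, while copying the thirty-minute protocol allows only three or four animals. Neither number should be accepted automatically, because the aim is a correlation that needs both meaningful individual scores and enough individuals.

A fly walking at around a centimetre per second could cross the runway in half a minute. However, a freshly transferred fly is likely to run, explore and follow walls, so its first minute may mostly reflect handling and release position. Sixty such scores could relate triglyceride to activity instead of temperature choice, and a large sample would not remove that bias.

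Information should rise quickly once the fly has made several passes, then level off as it revisits the same region. The published thirty minutes allows a whole group to settle for a snapshot, whereas the camera can average an individual's behaviour continuously. Five minutes permits twenty flies, and nine permits only twelve. With twenty, an observed correlation must be about 0.44 to reach conventional significance, and with twelve it must be about 0.58. The longer trial would need to improve the scores considerably to repay that loss.

Body temperature should follow the surroundings within seconds, so thermal lag is minor. The cold end at 18°C will slow walking but should not immobilise a fly. Desiccation is unlikely over a few minutes at this humidity, and Fluon should keep flies on the measured surface. Preference may drift through the afternoon, but flies taken in random order should not differ systematically in fat.

I would give each fly five minutes, testing about twenty and accepting the loss of the rest. Each should be released at the centre, with the first two minutes discarded and preference defined as the median temperature occupied over the last three. As precautions, the group should map surface temperature against camera position beforehand and exclude flies that never leave the release area. I am fairly sure this beats either extreme, but five minutes is a reasoned estimate, and a null result would not exclude a modest relationship.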